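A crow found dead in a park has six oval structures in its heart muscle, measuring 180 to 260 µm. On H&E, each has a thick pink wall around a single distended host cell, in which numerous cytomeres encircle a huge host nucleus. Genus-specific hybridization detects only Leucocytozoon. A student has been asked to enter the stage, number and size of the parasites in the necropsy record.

Question 1. When can a large, walled structure containing cytomeres be given the wrong stage?

Answer. The error arises when many ordinary meronts, each usually under 50 µm, fill a blood vessel whose wall then passes for a capsule. This possibility matters chiefly when no central body is visible. Smooth muscle actin staining, read together with the lining, luminal erythrocytes and branches, then helps to identify the vessel.

Question 2. Does that concern apply to this crow?

Answer. It does not, because each structure occupies one host cell with a huge nucleus. That nucleus is the central body of a Leucocytozoon megalomeront. A vessel filled with separate meronts would not be organized as one cell around one nucleus, so there is no reason to order an actin stain.

Question 3. What should the student enter?

Answer. The student should record six Leucocytozoon megalomeronts in the examined myocardium, with diameters of 180 to 260 µm. Each is counted and measured as one parasite in the usual way, and any surrounding inflammation is described alongside it.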